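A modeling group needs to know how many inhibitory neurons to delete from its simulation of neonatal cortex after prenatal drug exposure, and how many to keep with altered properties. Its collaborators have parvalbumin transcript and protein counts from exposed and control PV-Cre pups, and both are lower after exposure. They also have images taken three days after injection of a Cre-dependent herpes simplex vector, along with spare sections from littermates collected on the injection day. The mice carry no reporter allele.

Begin with what produces a labeled cell: it must be transduced and contain enough Cre. Detectable parvalbumin is unnecessary, since Cre may outlast transcription or arise from transcription below detection.

Suppose S living neurons lose parvalbumin, a fraction r retain sufficient Cre, and the vector labels Cre-containing cells with efficiency e. The excess of labeled, parvalbumin-negative cells over controls is then X = e × r × S. Dismissing these cells as leak amounts to assuming r = 0, and invites deleting living neurons from the model.

Retention is poorly characterized, so measure it in the injection-day sections. Co-stain Cre with parvalbumin protein, and separately with transcript. For each animal, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. A rise after exposure with stable Cre totals supports r near one, giving S ≈ X/e.

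After checking leak in Cre-negative animals, keep X/e neurons as altered survivors. Compare this with D, the fall in parvalbumin-positive cells in the same region. The remainder, D − X/e, may have escaped labeling, so delete it only if apoptosis staining and total neuron counts support death.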